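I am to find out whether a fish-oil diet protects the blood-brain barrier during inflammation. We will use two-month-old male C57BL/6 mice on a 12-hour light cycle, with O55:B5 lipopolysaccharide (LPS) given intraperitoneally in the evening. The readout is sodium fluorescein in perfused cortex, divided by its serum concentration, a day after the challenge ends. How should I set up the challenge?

Diet might change how fast the tracer is cleared, but dividing by serum concentration largely takes care of that.

The harder matter is that I need an injury big enough to measure in an animal well enough to reach the measurement. My instinct is to give one insult and turn it up until the signal appears. But when the same dial raises both the effect and the harm, nothing guarantees a setting that gives one without the other.

Here the dial is the LPS dose. One evening injection of 3 mg/kg can leave fluorescein entry barely changed, while 5 mg/kg can bring some leak along with deaths. At the low end the diet would have nothing to prevent, and I might call it useless. At the high end I would be comparing survivors, and losing the sickest control-diet mice could hide a benefit.

So I will repeat a lower dose, which can give consistent leak with negligible mortality, for reasons nobody has established. Each mouse gets 2 mg/kg one hour after lights-off, under red light, on two consecutive days, with both doses calculated from its first-day weight. Fluorescein goes in 24 hours after the second injection. Results differ between laboratories, so before starting the diets I will run a small cohort against time-matched vehicle controls, and commit to the two-dose schedule only if the mice survive and their uptake clearly separates.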